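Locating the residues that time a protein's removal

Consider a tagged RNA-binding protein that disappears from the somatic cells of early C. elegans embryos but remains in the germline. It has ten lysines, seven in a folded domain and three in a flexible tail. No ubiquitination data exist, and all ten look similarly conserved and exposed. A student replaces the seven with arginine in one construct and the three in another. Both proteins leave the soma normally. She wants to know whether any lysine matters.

These results leave all ten lysines in play. Discarding a group assumes that a stabilizing substitution stays stabilizing whatever changes accompany it. Yet arginine preserves charge without necessarily preserving folding or nearby modifications, and a heavily altered domain may be removed even though its controlling lysine is gone. Support for this effect is limited, so treat it as a possibility to test.

Known ubiquitination sites would ordinarily be tried first. With so few candidates and no useful ranking, the student should make all ten single mutants. A lysine-free protein is no shortcut, because it and any add-backs carry the same risk.

She should next compare each variant's abundance with wild type, both before somatic clearance and in the germline. Faintness there makes later absence hard to interpret, while ordinary brightness does not exclude a hidden effect.

Finally, she should record the share of somatic cells still fluorescent at one embryonic stage, line by line. Consistent retention implicates the altered residue. If every single mutant clears, small combinations can reveal lysines that substitute for one another.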